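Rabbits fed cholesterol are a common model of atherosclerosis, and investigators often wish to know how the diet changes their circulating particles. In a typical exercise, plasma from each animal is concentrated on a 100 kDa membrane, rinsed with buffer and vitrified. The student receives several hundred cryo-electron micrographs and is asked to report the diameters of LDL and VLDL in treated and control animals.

Use these micrographs for VLDL, and size LDL by a separate isolation, such as density ultracentrifugation, or by NMR. Even after rinsing, the membrane retains enough protein to obscure LDL, so measuring every visible particle skews diameters upward. A good grid shows filled 30–80 nm VLDL spheres and occasional small vesicles against a grainy background, with 18–25 nm objects only putatively LDL. Size exclusion on a 35 nm column clears that background but depletes LDL too. The evidence is qualitative, so check rabbit samples by comparing equal amounts of purified LDL in buffer and retentate.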